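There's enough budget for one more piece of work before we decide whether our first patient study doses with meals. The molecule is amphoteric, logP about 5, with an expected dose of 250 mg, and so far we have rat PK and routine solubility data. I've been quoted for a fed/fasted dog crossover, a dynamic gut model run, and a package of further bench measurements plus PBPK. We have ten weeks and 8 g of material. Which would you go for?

I'd take the bench measurements plus PBPK. At logP 5 and 250 mg, higher exposure with food is already the likeliest outcome, so you need to know roughly how large the effect is and whether it changes with dose or formulation. This package addresses both, usually needs under a gram, and gives you a model to update with human data.

I'd make sure the quote covers the following:

- It should measure pKa values, logD and solubility in fasted and fed gastric and intestinal media, with matching blank buffers, because pH and bile can pull an ampholyte in opposite directions.
- Ask for the intestinal media with and without oleic acid and cholesterol, fasted at pH 6.5 and fed at 5, 6.5 and 7. Oleic acid can lower a lipophilic zwitterion's fasted solubility and move fed solubility either way with pH, so standard media may overpredict fasted exposure and understate the food effect. This may not hold for yours, so have micelle partition coefficients fitted separately to the standard and supplemented pairs, and both predictions reported.
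- It needs a gastric-to-intestinal transfer test on the intended solid form and formulation at a clinically scaled dose. Include a low-acid stomach, since patients often take proton pump inhibitors.
- Permeability, plasma binding and human hepatocyte clearance should be measured, with recovery checks because the compound may stick to plastic.
- The model should reproduce your rat PK, then simulate fasting, light and high-fat meals across the dose range, varying the uncertain inputs.

Ask for bench data by week four and simulations by week eight, and agree the decision rule now. For example, dose with a standard meal if fasted exposure looks inadequate or food consistently raises it about twofold, provided your safety margins cover fed exposure. Without human PK, trust the direction more than the size.

The dog crossover would be better if you're using a lipid or amorphous formulation that is hard to model, or if the rat data can't be reconciled with the solubility. Control gastric pH with pentagastrin, and remember that dogs often overstate food effects. The dynamic gut model is most useful for comparing nearly final formulations, but it measures what is available for absorption rather than systemic exposure.

Whichever you buy, write a small fed/fasted comparison into an early cohort, with the option to change the meal instruction without a protocol amendment.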